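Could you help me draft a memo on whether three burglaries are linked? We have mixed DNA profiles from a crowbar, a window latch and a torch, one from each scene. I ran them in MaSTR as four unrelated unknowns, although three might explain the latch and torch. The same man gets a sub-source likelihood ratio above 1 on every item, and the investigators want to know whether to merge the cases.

Recheck each link before drafting. Your figures appear to be Simple LRs, which combine loci without holding the man to one contributor position. With a surplus contributor, expect them to exceed 1 for uninvolved people too.

Base the memo on the Overall LR, labelled "sub-sub-source", after verifying your version's definitions. It averages whole-profile LRs across positions, so it addresses whether he contributed at all, and it generally leaves non-contributors near or below 1. Obtain it for three and four contributors, and disclose any link that changes. The inflation is only thinly documented, so gauge it by overcounting your own known mixtures.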